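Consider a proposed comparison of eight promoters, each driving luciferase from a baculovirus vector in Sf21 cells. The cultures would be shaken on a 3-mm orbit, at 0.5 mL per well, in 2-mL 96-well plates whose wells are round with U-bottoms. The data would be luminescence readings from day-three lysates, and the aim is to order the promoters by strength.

Ordinarily one picks a speed that suits uninfected cells, but the light comes from infected ones, which swell.

Each reading is cell number times output per cell, so it reflects culture conditions as well as promoter strength. By Stokes' law, sinking speed at fixed density scales with diameter squared. A 25% swelling thus gives 1.25² ≈ 1.6 times faster sinking, and shaking that sufficed before infection may no longer suffice.

In this format, Hi5 and infected Sf9 can settle below 1,200 rpm, while both express well at that speed. For the closely related Sf21, therefore, start at 1,200 rpm and hold it until lysis.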